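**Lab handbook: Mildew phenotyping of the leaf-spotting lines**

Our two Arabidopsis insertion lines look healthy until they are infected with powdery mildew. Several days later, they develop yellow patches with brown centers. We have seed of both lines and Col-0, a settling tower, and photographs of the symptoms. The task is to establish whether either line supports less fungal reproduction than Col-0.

Most people would start with a light inoculation and count conidiophores on single colonies at day five. Used alone, that can make a resistant line look susceptible. With few spores, lesions may come days later and stay small, so the fungus is scored while its food supply is intact. Steps 1 to 3 matter most.

1. **Apply about 100 conidia/mm².** A heavy dose can bring the host response forward and strengthen it. Expose three-week-old mutants and Col-0 together, with agar-coated coverslips between pots to verify the dose.
2. **Harvest on day seven.** Late resistance needs time to affect sporulation. If a pilot shows unusual timing, harvest about three days after lesions emerge. Take at least ten leaves per genotype from separate plants and reveal the fungus with trypan blue.
3. **Score by area, because colonies run together.** Count mature conidiophores in five random fields of about 0.16 mm² per leaf. Conidiophores/mm² = total count ÷ (number of fields × field area).
4. **Keep necrotic and empty fields.** Skipping them inflates the mutant's score.
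5. **Use one value per plant and repeat on another date.** Fields within a leaf are not independent, and inoculations vary.
6. **Run a companion tray at about 1 conidium/mm².** Hyphal lengths through day four and conidiophores per colony on day five reveal any earlier resistance.
7. **Photograph infected and uninoculated leaves.** Green, yellow and brown area fractions show the extent of damage and whether it requires infection. Accept a negative only if lesions arose well before harvest.

Normal early growth followed by reduced sporulation suggests late-acting resistance, although it does not establish necrosis as the cause. These settings rest on one mutant, and the two assays differ in dose, day and unit. To isolate dose, compare genotypes per area at 1, 20 and 100 conidia/mm² on days five and seven.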